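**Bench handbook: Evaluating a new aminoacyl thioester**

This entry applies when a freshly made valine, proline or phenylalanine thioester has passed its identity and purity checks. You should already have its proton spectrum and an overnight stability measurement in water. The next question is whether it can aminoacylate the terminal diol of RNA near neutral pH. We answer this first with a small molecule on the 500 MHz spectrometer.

1. **Choose unprotected adenosine.** This choice matters most. It reacts much like RNA's diester-linked terminus, with little 5′-acylation. AMP looks more realistic but invites false negatives, probably because its extra charge raises the diol's pKa. Glycerol does not react.
2. **Mix 20 mM adenosine, 200 mM thioester and 0.5–1 M MES at pH 6.5.** Higher pH sacrifices yield and selectivity. Leave the amine free, as N-acyl donors fail. If solid remains, use 2 mM adenosine.
3. **Record spectra for at least a day at room temperature.** Report the 2′-, 3′- and bis-ester share of the total H1′ integral, since all three represent charged diol.
4. **Include 2′-deoxyadenosine, dideoxyadenosine and AMP tubes.** The first two should stay nearly unchanged. The third checks the phosphate effect locally, because outside results are mixed.
5. **Verify hits on labelled duplex RNA.** Pairing shields internal hydroxyls, and a 3′-phosphate control should show almost nothing.
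6. **Keep denaturing gels cold and near pH 5.** Otherwise, the esters can hydrolyse during analysis.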